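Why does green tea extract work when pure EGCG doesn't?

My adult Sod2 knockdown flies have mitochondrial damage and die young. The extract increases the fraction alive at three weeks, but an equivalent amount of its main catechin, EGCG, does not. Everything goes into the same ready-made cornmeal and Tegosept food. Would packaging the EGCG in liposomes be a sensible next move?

Try omitting the Tegosept before buying liposomes. It is nipagin, which can damage mitochondria. If your EGCG preparation is slightly harmful too, the pair might wipe out a benefit that the extract still delivers.

Set up replicate vials of unsupplemented food, EGCG and extract, with and without Tegosept, for both knockdown and healthy flies. Leave dosing alone and monitor mold. Masking would show as EGCG outperforming its own unsupplemented control by more once Tegosept is gone. The precedent is a single fly mutant, so let this comparison decide.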